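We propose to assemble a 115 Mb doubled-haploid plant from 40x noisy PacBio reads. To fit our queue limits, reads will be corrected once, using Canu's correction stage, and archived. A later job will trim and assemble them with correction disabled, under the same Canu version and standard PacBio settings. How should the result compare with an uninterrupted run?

Review: Divergent haplotypes won't inflate this assembly, as the plant is a doubled haploid.

Feeding ready-made input into the middle of a pipeline can be costly when that input differs from what the pipeline would have made. With CONSENT-corrected reads, Canu can lose a third of a genome this size, probably by filtering out reads that retain errors.

That failure needs an outside corrector, and this plan has none. The archive holds Canu's own product, the same material that its trimming stage would receive anyway. Expect essentially the contiguity and total length of an uninterrupted run, and submit the two jobs as written.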